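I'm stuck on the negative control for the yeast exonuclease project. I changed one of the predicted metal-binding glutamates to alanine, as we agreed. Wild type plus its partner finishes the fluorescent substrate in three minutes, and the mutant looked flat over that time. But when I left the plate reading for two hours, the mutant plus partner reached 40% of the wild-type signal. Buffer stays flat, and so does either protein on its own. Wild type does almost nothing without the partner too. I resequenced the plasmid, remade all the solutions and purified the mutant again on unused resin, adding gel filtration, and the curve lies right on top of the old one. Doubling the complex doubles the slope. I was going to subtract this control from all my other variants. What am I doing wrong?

You're doing nothing wrong. Your mutant most likely retains a little activity, which can happen when a metal ligand is removed. Reaching 40% in two hours, against completion in three minutes, makes it roughly a hundredfold slower or more. It needs the partner just as wild type does and is unchanged by cleaner purification, both of which argue strongly against a contaminating nuclease. Wild-type carryover would also need the partner, but the identical curve from unused resin makes that unlikely.

Don't subtract it, though, because you would be removing real activity and could make weak variants look dead. I'd do this instead:

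- Subtract the substrate-in-buffer blank, and report this mutant as a variant with its own rate.
- Compare initial slopes over the first 10 to 15% of the reaction, divided by complex concentration. Dilute wild type to get a measurable slope, keeping the partner in excess so the complex stays together.
- For a better negative control, try also changing a metal-binding aspartate to alanine, and check that the double mutant still binds the partner. Whether such double mutants are always fully dead is disputed, so read yours for the full two hours, with and without partner. A flat or much slower trace would confirm that the activity came from this active site. Until then, use complex with EDTA in excess over the metal.

If the double mutant gives the same slow rise, run the products on a denaturing gel to check that the signal reflects cleavage, since binding or unwinding can also change fluorescence. You can start measuring your other variants now.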